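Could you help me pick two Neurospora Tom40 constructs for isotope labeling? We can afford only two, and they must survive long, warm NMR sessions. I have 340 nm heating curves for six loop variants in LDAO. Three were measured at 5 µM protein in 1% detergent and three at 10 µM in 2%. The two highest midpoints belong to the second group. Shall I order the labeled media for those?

Hold the order until you have reranked them. Your groups share a detergent-to-protein ratio, yet the second may have an advantage. Increasing both ingredients can postpone aggregation, apparently because the detergent helps more than the protein hurts. A large existing surplus of micelles does not rule this out. Support for the effect is limited, so establish its size for Tom40.

1. List each sample's protein molarity, detergent molarity and their ratio. With 1% LDAO near 43 mM, both groups have about 8,600 detergent molecules per protein.

2. Take one construct and prepare 5, 10, 15 and 25 µM in 1% LDAO. Also prepare 2.5 µM in 0.5%, 5 µM in 1%, 10 µM in 2% and 20 µM in 4%. This step matters most, because the first series can trend downward while the second trends upward.

3. Examine unheated samples for folding by circular dichroism and for oligomers. Even matched ratios can give different starting structures.

4. Record A340 against blanks containing the same detergent concentration, at 0.5, 1, 2 and 5°C/min. Expect faster ramps to give higher midpoints.

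5. Fit A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)], where A0 is the baseline, ΔA the rise, Tm the apparent midpoint and w the width. Leave Tm blank if no transition appears.

6. Plot Tm against concentration and rate. Select a dilute, well-folded condition with a finished transition and linear trends, perhaps 5 µM, 1% and 1°C/min.

7. Rank all six at exactly that condition, using independent refoldings. Add circular dichroism melts at 215 nm, keeping those midpoints separate because they may be several degrees higher.

Irreversible aggregation gives you neither equilibrium stability nor a sample lifetime. Before buying isotopes, incubate unlabeled samples of the leaders at the real NMR concentrations and temperature for a full session.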